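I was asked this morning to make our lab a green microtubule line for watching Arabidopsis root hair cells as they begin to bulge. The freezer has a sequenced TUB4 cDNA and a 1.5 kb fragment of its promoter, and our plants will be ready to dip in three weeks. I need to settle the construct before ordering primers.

These are root cells, so simply joining the parts will disappoint me. Wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, and driving it from 35S harms seedlings. I will order primers to change the phosphorylation site Thr166 to alanine, counting from tubulin's first methionine, because that strongly improves root incorporation. GFP goes on the N-terminus, under the native promoter. I will screen about ten lines for filaments in the hair cells themselves. Normal growth is reported only qualitatively, so I will compare their roots with untransformed ones.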